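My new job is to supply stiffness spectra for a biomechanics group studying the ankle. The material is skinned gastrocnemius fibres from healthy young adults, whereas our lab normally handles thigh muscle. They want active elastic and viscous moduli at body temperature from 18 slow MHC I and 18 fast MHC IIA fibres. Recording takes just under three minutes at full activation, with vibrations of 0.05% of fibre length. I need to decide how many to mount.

It is tempting to triple the fast fibres because they supposedly fall apart when warm. However, that seems to depend on handling, and my vibrations are tiny. If I glutaraldehyde-fix both ends and activate first at 15°C, then relax and warm, I can provisionally expect only about 5% of either type to fail at 37°C. Dividing 18 by 0.95 gives 19 per type, and allowing 12% gives 21. I am borrowing from sparse evidence on older thigh muscle, so I will check how many of my first calf fibres lose over 10% of their tension.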